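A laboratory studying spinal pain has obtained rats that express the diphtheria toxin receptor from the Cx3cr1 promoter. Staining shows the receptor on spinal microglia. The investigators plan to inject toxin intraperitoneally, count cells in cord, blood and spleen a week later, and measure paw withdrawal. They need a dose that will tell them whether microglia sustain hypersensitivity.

Start by looking up Cx3cr1 expression throughout the body, and let that decide which organs you collect. Stain tissues where rat data are sparse. Injected toxin reaches many resident macrophages that blood and spleen counts cannot reveal.

Even two markers may not confine killing. Adult mouse lung interstitial macrophages express both Cx3cr1 and Tmem119, and in Tmem119-Cre, Cx3cr1-LSL-DTR mice they disappear at roughly a tenth of the dose that reduces microglia. That ratio is specific to one cross, so titrate the rats afresh.

Give vehicle and several doses extending at least tenfold below the expected working dose, and include toxin-treated, receptor-negative littermates. Collect cord, lung and other candidate organs together on days 1, 3 and 7 and during the testing period. A population can vanish and recover within a week. Obtain absolute counts, separating interstitial from the more abundant alveolar macrophages.

If every effective dose also kills peripheral cells, test paw withdrawal in a low-dose group with confirmed peripheral loss and intact microglia. Relief in those rats argues against a purely microglial explanation.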